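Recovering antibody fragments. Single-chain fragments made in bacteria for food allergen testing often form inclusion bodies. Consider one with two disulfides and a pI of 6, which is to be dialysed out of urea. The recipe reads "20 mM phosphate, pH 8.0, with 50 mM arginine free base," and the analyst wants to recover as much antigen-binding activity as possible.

A recipe's stated pH need not be its working pH. Added last, arginine base raises this solution to approximately 10–10.5, and that shift can contribute to keeping folding chains apart. Restoring the printed value may therefore bring aggregation back.

The analyst should set the phosphate pH, dissolve the arginine, and titrate only a portion back to 8. Small samples are dialysed cold against each version, and total binding activity, measured at a common pH, determines which receives the batch. This check is essential because the effect is sparsely documented. Alkaline exposure should be brief, and avoided for fragments that it damages.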